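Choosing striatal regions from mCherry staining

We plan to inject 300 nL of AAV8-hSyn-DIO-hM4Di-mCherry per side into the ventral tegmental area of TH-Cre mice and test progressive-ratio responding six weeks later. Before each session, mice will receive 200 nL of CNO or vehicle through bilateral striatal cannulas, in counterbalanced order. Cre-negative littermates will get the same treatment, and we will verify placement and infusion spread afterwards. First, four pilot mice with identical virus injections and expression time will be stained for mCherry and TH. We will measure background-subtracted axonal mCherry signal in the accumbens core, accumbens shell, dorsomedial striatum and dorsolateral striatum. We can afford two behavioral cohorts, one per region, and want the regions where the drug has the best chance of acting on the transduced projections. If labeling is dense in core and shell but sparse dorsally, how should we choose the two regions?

In this construct, mCherry is fused to hM4Di, so axonal staining reports the receptor protein itself. That makes it a much better guide than a separately expressed fluorophore, which could fill axons that the receptor barely reaches. Your pilots also match the behavioral mice in injection and expression time, so their distribution should be representative.

Staining does include receptor inside axons and on fibers passing through, whereas local CNO mainly suppresses release by acting on surface receptor near terminals. That would mislead you if the bright regions were mostly transit routes. But core and shell are major terminal fields of the VTA, and there is no obvious reason for the surface fraction to be so much higher dorsally that it reverses a dense versus sparse difference. Background subtraction deals with diffuse tissue fluorescence, and poor staining is unlikely to explain a weak dorsal signal when the accumbens is bright in the same animals. Sparse dorsal labeling is also what you would expect, since that territory gets most of its dopamine from the substantia nigra.

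TH-Cre can label some nondopaminergic neurons near the midline, but your TH stain will help assess that, and your stated target is the transduced projections. CNO could spread between core and shell, which bears on how separately you can interpret the cohorts, and you are already checking placement and spread. Effects of CNO or its metabolites that do not involve hM4Di are covered by the Cre-negative littermates. None of these gives you a reason to spend a cohort where there is little receptor.

Dense labeling cannot promise a change in progressive-ratio responding, since that depends on what the projections do and is the question your experiment will answer. For choosing where the drug has the best chance of acting, though, I am quite confident that your measurement is the right one. If the pilots show that pattern, go ahead with one cohort in the core and one in the shell.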